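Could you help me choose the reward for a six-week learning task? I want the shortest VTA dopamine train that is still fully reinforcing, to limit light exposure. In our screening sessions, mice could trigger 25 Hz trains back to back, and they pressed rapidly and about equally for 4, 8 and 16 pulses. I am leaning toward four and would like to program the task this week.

First repeat the screen with the lever disabled for 1 s after each train finishes. Back-to-back access can push every train to the mouse's top speed, and four pulses may fail once your task introduces pauses. Choose the shortest train that holds pressing as well as sixteen does, then verify it at your task's spacing.

Pilot nearby waits, because tolerance varies across labs: mice may fade at 3 s although rats can persist at 20 s. Ratios of 5–10 also deserve a pilot, though their support concerns frequency in rats and heavier ratios can wipe out responding.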